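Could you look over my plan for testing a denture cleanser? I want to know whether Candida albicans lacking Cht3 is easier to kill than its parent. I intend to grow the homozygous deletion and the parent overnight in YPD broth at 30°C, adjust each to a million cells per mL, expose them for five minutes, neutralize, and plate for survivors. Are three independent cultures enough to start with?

Three will do for a start, but change how you grow them. In YPD broth, this mutant's daughters stay attached to their mothers. A cluster yields one colony as long as any member survives, so you would undercount the input and could miss substantial killing. Sonication may leave those connections intact.

The defect depends on growth conditions, so prevent it:

1. Streak both strains on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) and grow for 24 hours at 30°C.
2. Restreak on fresh Winge agar for 14 hours at 30°C.
3. Collect directly from the plates, wash, and resuspend in PBS, with no broth subculture.
4. Inspect a few hundred particles per strain and divide cell bodies by particles. Proceed if the ratios are similar and you see mostly singles and budding pairs.

Keep that last check, because the evidence for normal separation on this agar is limited and qualitative. Growth conditions can also alter the wall, so report your survival figures as applying to 14-hour Winge plate cultures.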